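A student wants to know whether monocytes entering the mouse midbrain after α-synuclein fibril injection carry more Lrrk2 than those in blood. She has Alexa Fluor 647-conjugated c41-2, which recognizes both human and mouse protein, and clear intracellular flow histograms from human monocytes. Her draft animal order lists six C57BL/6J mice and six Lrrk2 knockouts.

A cell's fluorescence is roughly F = B + kL, where B is background, L is Lrrk2 abundance and k is staining efficiency. Knockouts supply B. Cultured mouse macrophages have about one-fifth the human L, so even with equal k, wild-type signal may vanish within the spread of B. Changing clones cannot raise L. She should therefore order BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human levels. Specific signal is then the transgenic median minus the matched knockout median, reported as overexpression. A few nontransgenic littermates will test endogenous detection.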